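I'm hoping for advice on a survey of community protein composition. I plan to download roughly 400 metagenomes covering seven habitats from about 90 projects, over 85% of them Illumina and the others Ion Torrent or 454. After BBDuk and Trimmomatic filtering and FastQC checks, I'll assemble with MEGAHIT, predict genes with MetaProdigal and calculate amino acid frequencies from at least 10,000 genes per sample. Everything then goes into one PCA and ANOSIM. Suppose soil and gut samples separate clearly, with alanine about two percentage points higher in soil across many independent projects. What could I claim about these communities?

The mixture of platforms stands out, because 454 and Ion Torrent tend to insert or delete bases in homopolymers, whereas Illumina mostly makes substitutions. Indels can shift reading frames, so they could affect predicted amino acids more than their raw frequency suggests.

To produce your result, though, those errors would have to track habitat and be very large. Alanine makes up roughly 7–11% of bacterial protein, so two percentage points is about a quarter more alanine. Assembly removes many read errors by consensus, and the remaining frameshifts mostly truncate or split genes instead of generating long stretches of false protein. In addition, over 85% of your samples share one technology, and the difference recurs across many independent projects. Even if a third of the soil samples came from the other platforms and none of the gut samples did, each would need an error of about six points to create the gap. That isn't credible, and pooling the platforms is reasonable.

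You can claim that soil and gut communities differ consistently in the amino acid composition of their predicted proteins, with soil about two percentage points richer in alanine. Report that effect size with its spread across projects, alongside the ANOSIM R. The direction also makes biological sense, since soils are rich in high-GC organisms such as Actinobacteria, and alanine's GCN codons become more frequent as genomic GC content rises.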